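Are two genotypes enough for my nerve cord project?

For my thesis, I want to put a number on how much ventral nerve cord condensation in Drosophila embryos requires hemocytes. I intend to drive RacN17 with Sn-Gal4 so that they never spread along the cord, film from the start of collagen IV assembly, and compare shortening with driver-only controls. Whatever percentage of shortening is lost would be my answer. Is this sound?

You need a third genotype with no hemocytes, because your design can overstate the requirement. Without hemocytes, the cord shortens less than normal. With RacN17 trapping them in the head, it can almost stop shortening. The gut can also herniate and the cord deform, though the evidence for those two effects is qualitative.

The trapped cells keep supplying collagen, which becomes concentrated in the head, and collagen assembly causes part of the extra condensation defect. The steeper head-to-tail gradient may be the harmful feature, but that is unsettled.

Here is how I would run it.

1. Cross srp^AS into your marker line to obtain hemocyte-free embryos. The crosses take time, but these embryos avoid the herniation.
2. Confirm that hemocytes are missing from the head as well as the cord. A bare cord alone cannot distinguish removal from trapping.
3. Image about ten age-matched embryos each from the control, RacN17 and hemocyte-free groups over the same interval.
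4. Score hemocyte location, gut herniation and cord shape. Calculate shortening as starting length minus final length, divided by starting length.
5. Compare the two experimental groups. If they match, either serves for this readout. If trapping is worse, use removal. If removal is worse, look for hemocytes escaping the block, products acting at a distance or side effects of the mutation.

If you also want to know whether the trapped cells' collagen adds to the defect, coexpress dominant-negative Col4α1 G552D, which partly restores condensation. Give the comparison group a neutral second UAS transgene, since an extra transgene could weaken the block. This is only a diagnostic, because G552D severely impairs condensation by itself.

Removal takes away every hemocyte function, so don't present it as collagen's share or assume it is unbiased. Start the cross now, and hold off on your percentage until you have the verified cell-free group.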